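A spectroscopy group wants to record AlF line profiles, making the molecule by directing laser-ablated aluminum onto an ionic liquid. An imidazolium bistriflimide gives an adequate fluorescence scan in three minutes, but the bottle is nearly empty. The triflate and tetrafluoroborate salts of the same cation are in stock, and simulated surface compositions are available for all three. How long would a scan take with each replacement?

Begin by setting r, the replacement's signal divided by the reference signal, from measurements on the replacement's own anion. The reason follows from how counts arise.

At fixed fluence and detection settings, write the count rate schematically as S = kFP. Here k is instrumental, F is the fluorine that aluminum can reach, and P is the chance that an encounter yields escaping AlF. Then r = (F/F₀)(P/P₀), where zero marks the reference.

Scaling by exposure assumes that F includes only outermost atoms and that P is constant. However, fast projectiles probably penetrate, and P evidently depends on the anion. Expect r around 0.07–0.10 for triflate, far below its relative exposure, and 0.9–1.3 for tetrafluoroborate, even where its exposure is low.

In time t, the signal is St. With signal shot noise, signal-to-noise is √(St), so matching the reference requires t = t₀/r. With a dominant background rate B, it is St/√(Bt), giving t = t₀/r².

Tetrafluoroborate therefore needs about three minutes. Triflate at 0.07 needs about 43 minutes or ten hours, respectively. These ratios have a narrow experimental basis, so check them against the remaining bistriflimide.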